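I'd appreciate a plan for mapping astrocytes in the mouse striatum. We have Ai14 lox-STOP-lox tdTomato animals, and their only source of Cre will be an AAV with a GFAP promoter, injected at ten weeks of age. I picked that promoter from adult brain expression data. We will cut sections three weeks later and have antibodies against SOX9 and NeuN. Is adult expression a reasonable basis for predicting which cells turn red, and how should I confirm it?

Yes, it is. Inherited Cre requires checking each stage from pre-implantation through early post-implantation, since even clean adult reporters miss early pulses. BCMA, for example, marks adult antibody-secreting cells, but is also transcribed in 4- to 8-cell embryos, and its constitutive Cre labels every tissue. Your Cre first arrives at ten weeks, so embryonic activity cannot contribute.

Proceed with an ordinary pilot. Try several vector doses, include an uninjected control, and score red cells for SOX9 and NeuN. Choose the lowest useful dose, since viral GFAP promoters can also drive Cre in neurons.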